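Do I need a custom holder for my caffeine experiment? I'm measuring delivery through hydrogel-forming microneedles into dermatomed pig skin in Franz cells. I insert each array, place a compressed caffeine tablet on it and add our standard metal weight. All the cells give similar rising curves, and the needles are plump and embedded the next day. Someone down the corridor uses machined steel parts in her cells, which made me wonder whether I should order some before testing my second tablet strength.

You can keep your weight. Your neighbour may be working with a liquid reservoir, such as a drug in PEG 400. There the backing has to stay open to the solution, and a loose mesh weight can let the needles leave the skin before they have drawn water from it. They stay unswollen, and some cells show no delivery. Clamping a rigid open grid over a spacer addresses that problem.

You are using a tablet, which passes the load straight to the array, with no pool of liquid to accommodate. A conventional weight is appropriate for a solid reservoir. Your swollen, embedded needles also show directly that it is doing its job.

Run the second strength in the same way. Press the array in for 30 seconds on supported skin, add the tablet and the same weight, clamp the cell and seal the donor. Keep the sampling times unchanged, confirm that the receiver still provides sink conditions at the new dose, and carry on looking at the needles when you dismantle each cell.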